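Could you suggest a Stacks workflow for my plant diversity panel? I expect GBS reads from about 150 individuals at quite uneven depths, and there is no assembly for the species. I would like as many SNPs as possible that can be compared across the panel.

The standard route merges loci with cstacks, which in certain plant datasets quietly loses shared tags, sometimes most of them. Use ustacks twice instead. After assembling each individual, put all the consensus sequences, named by individual, into one artificial FASTQ and run ustacks on it with -m 1. Keep tags seen in at least half your plants. Very similar reference tags mask SNPs, so blastn the set against itself and reduce each group with 98% identity or more to one tag. Map your reads to that reference.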